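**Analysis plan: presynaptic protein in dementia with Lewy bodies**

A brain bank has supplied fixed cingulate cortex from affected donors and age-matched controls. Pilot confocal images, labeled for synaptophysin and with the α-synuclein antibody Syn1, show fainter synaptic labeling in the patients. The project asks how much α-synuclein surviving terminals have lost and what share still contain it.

Faint labeling in this tissue has two possible readings. The protein may have left, or aggregation may have buried residues 91–99, where Syn1 binds. That stain alone cannot separate them.

Every donor will therefore contribute neighboring sections for Syn1 and for an antibody to residues 130–140, outside the fibril core, each paired with synaptophysin. Pathology will be confirmed by pSer129 on separate sections. Simply discarding pSer129-positive puncta would not exclude masking.

Synaptophysin alone will define terminals and their density. After subtracting background and averaging within donors, we will calculate 100 × (1 − patient mean / control mean) for each antibody as the primary outcome. Positive fractions will be secondary, because modest dimming can carry many puncta below a threshold. Thresholds will come from each antibody's negative control and apply equally to both groups.

We will conclude that terminals are depleted if both signals fall, and describe any excess with Syn1 as possible masking. Support for this approach is limited and comes from mice, so we will check agreement in control donors and vary the thresholds. C-terminal truncation could also lower the second signal.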